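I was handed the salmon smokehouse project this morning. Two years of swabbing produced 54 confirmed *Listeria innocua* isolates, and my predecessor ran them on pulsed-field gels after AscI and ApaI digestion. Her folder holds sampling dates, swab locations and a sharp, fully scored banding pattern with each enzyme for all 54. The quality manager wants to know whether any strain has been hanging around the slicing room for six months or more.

Would matching on both enzymes cost me anything? It would if some clones gave AscI bands but never cut with ApaI, as can happen in this species, because entire resident strains could then drop out. But all 54 isolates have both patterns, so none is lost. I will assign ordinary two-enzyme pulsotypes, sort the slicing room isolates by date and list the types spanning at least six months. I should also tell the manager that a strain repeatedly arriving on raw fish would recur too.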